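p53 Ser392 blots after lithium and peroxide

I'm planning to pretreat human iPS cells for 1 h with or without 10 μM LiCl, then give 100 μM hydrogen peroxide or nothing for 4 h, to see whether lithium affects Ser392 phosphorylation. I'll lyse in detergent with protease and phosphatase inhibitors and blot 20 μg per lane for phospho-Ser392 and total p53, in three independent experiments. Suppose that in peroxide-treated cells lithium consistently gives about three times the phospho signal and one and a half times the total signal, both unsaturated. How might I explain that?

Let's start with what each band measures. The phospho band reflects the amount of p53 multiplied by the fraction phosphorylated at Ser392. Since we load equal lysate protein, we should ask whether the stronger band just means more p53 in the lane. For that to explain everything, total p53 would have to rise threefold too, and it rises only 1.5-fold. Dividing 3 by 1.5 leaves about twice as much Ser392 phosphorylation per unit of p53. With unsaturated signals and a consistent result, ordinary loading or measurement error is unlikely to account for that gap.

Next we can think about how the two changes might be linked. Peroxide activates stress signalling that stabilises and phosphorylates p53. Lithium could increase Ser392 kinase activity, reduce dephosphorylation, or favour survival of the phosphorylated protein. Ser392 phosphorylation can itself promote tetramer formation and stability, but the blots don't tell us which change comes first.

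We might be tempted to name GSK3 inhibition as the cause. However, lithium inhibits GSK3 at roughly 1–2 mM, and we are using a hundredth of that or less, so direct inhibition should be slight. That limits the mechanism we can claim without altering the measured ratio.

So we would read this as lithium having two effects in peroxide-treated cells: about 50% more p53, and roughly a doubling of the fraction phosphorylated at Ser392, together giving the threefold signal. This is a relative change and doesn't tell us the absolute fraction phosphorylated. The lithium-only lanes will show whether it also happens at baseline or depends on peroxide stress. A shift in the kinase and phosphatase balance is a reasonable working explanation, with the responsible enzyme still to be identified.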